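A histologist naturally assumes that mounting a brain section keeps its cells in place. Yet macrophages clinging to the walls of embryonic brain cavities come off during processing, so counts read low unless agarose secures them. Any lightly held layer may change between preparation and measurement.

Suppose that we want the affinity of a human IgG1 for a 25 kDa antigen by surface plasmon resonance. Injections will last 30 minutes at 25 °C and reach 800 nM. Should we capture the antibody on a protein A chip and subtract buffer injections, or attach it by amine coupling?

Capture leaves the antibody, like the macrophages, free to depart during treatment, and whatever departs is missing from the reading. Buffer injections seem to allow for this. In biolayer interferometry, however, some antibodies leave protein A faster once antigen binds, so buffer understates the loss. If that happens on this chip, shedding will offset binding and give a low, early plateau that passes for equilibrium.

This is only a suspicion on another instrument, but amine coupling avoids the risk, so choose it. If capture is needed later, first apply 800 nM antigen well beyond the plateau, for up to two hours, with buffer and unrelated protein on equal loads. A faster fall with antigen alone indicates release. Accept capture results only if their curve shapes and constants match the covalent ones.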